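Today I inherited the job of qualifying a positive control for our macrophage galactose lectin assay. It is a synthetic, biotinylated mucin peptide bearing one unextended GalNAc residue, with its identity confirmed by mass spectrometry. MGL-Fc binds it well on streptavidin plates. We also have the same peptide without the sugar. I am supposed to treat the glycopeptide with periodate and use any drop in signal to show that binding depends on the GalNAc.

I should first decide whether oxidation can give me a clean negative. It can fail on large proteins with mixed, extended glycans, because inner residues such as 3-substituted GalNAc have no vicinal diol. MGL binding can even climb on such material, perhaps because those residues become easier to reach.

My peptide has one unextended GalNAc. Its 3- and 4-hydroxyls are free, so periodate can cleave between them, and these are the same hydroxyls that MGL uses to bind at its calcium site. There is no inner sugar to reveal. I can run the control as requested.

First, I will split the glycopeptide into untreated, mock-treated, and oxidized portions. I will start with fresh 10 mM sodium periodate in acetate buffer at pH 5.5 for an hour at room temperature in the dark. The mock portion gets identical handling without oxidant.

Second, I will quench with glycerol and desalt. A mass spectrum will tell me whether the starting material is gone, and I will extend the reaction if it is not.

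Third, I will load equal amounts onto streptavidin wells, alongside the sugar-free peptide and empty wells. I will verify comparable capture, since poor loading would also lower the signal.

Fourth, I will titrate MGL-Fc across replicate wells in our usual calcium-containing buffer, detect the Fc tag, and subtract the empty-well background.

Finally, I will compare oxidized with mock-treated material at a receptor concentration below saturation. If the mock matches the untreated sample and oxidation brings binding down to the level of the bare peptide, I will report GalNAc-dependent binding and release the reagent.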